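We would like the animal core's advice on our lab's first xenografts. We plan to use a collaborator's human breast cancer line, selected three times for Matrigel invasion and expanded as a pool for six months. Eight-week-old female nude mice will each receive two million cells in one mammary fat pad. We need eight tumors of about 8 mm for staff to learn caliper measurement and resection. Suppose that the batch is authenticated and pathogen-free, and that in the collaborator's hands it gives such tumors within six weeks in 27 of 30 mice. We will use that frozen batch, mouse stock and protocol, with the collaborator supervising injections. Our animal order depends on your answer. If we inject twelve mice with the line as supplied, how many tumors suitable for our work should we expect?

The collaborator's success rate is 27/30 = 0.90, which suggests 12 × 0.90 = 10.8 suitable tumors, provided that rate applies to these injections.

The line's history is one possible objection. Selection for Matrigel invasion need not favor growth in a fat pad, and six months as a pool could have allowed the invasive phenotype to drift. However, the rate was measured with the same frozen batch that will be injected, so any such change is already reflected in it. Training in measurement and resection also does not require the cells to have remained invasive.

Local invasion could make clean margins harder to obtain, but the stated need is for tumors of about 8 mm on which to practice, and curative surgery is not the endpoint. Host differences and inexperienced injection are other common causes of poor take. Here the mouse stock and protocol are the same, including any hormone support or matrix, and the collaborator will supervise. Authentication and pathogen testing address misidentification and infection.

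That leaves ordinary sampling variation. With independent outcomes at 90%, the standard deviation is √(12 × 0.9 × 0.1) ≈ 1.0 tumor, and falling short of eight would require at least five failures when only 12 × 0.1 = 1.2 are expected. Thirty mice give an imperfect estimate of the true rate, but even 75%, near the low end of what those results support, would yield 12 × 0.75 = 9 on average.

Ordering twelve mice and injecting the line as supplied is a sound plan. About eleven suitable tumors should develop within six weeks, most likely ten to twelve, and confidence in obtaining the required eight is high.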